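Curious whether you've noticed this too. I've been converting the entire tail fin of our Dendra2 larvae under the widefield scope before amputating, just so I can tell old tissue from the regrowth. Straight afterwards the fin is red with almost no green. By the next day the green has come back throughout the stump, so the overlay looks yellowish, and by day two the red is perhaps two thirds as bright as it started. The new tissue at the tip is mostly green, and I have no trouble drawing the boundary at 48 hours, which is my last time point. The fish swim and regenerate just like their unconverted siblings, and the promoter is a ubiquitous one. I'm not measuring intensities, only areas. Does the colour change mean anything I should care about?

No, that's the expected behaviour, and it doesn't affect your area measurements. Conversion only changes the Dendra2 present at the time. Your ubiquitous promoter keeps making fresh green protein, so the stump holds both forms and looks yellow. Meanwhile, the red is gradually degraded and diluted by cell division, so having two thirds left at day two is unsurprising.

The regrowth is mostly green because its cells have divided and made plenty of new protein. They descend from converted stump cells, so a little inherited red there is normal too. Your boundary therefore separates the old tissue from the new outgrowth, without implying that the two have different origins.

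With a clear boundary at your last time point and fish that regenerate like their siblings, I'd carry on as you are. Draw the line on the red channel alone, using the same rule for every fish, since the yellow in an overlay shifts with display settings, and take the fin outline from green or brightfield.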